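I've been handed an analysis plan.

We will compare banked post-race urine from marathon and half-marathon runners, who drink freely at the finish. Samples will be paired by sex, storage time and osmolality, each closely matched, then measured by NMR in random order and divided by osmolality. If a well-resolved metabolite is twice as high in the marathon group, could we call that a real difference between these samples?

Most people would ask about decay in the freezer, but storage times are matched.

What catches my eye is the divisor, since a ratio can move through its lower half alone. The inhibitor CHIR99021 can raise the phosphorylated fraction of GSK3β merely by depleting the total protein. In urine, a signal that doesn't dilute looks higher in whichever group is more watery.

That requires osmolality to differ between groups, and ours is matched within each pair. Both members get essentially the same divisor, so a constant signal gives a ratio of one. Division cannot supply a twofold gap.

I'll normalise as planned, take logarithms and test the paired differences. A consistent doubling would be a real difference between these samples.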